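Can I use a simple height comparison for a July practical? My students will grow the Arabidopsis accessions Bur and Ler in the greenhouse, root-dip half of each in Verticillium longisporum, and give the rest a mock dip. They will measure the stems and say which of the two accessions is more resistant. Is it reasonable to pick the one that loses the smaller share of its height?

Yes, that works for your practical. Have the students divide the mean inoculated height of each accession by its own mean mock height. This matters because Ler is naturally short, so raw heights would be an unfair comparison. Measure the treated plants and their controls on the same day, and mix their positions on the bench.

Height does mislead in some closely related experiments. Among families from a Bur × Ler cross grown in winter or spring, those with more fungus in their shoots tend to be less stunted, probably because both traits are tied to development time. Even the parents change places in winter, when Bur is the more stunted. In those settings you would need to plate shoot tips and record maturity as well.

You, however, are comparing only the two parents, and in July. In a summer greenhouse, Bur is both less stunted and less colonised than Ler, so height and fungal spread give the same order. Go ahead, and call the accession with the higher ratio the more resistant.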